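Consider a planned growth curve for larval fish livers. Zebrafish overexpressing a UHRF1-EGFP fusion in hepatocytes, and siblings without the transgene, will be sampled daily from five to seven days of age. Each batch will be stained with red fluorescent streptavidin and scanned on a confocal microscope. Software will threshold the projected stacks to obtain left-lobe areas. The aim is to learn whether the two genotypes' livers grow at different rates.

Start with what the software counts, which is pixels brighter than a threshold. If the true lobe area is A and a label reveals a fraction f of it, then, with gut excluded, the measured area is M = f × A.

For transgenics T and siblings S, it follows that

M(T)/M(S) = [A(T)/A(S)] × [f(T)/f(S)].

The measured ratio is correct only when the two fractions are equal. Using one stain does not ensure this, because streptavidin reports the biotin inside the tissue. In these transgenics its signal can disappear by day seven while siblings retain theirs. Then f(T) approaches zero, and the curve shows a collapse even if the organ has not shrunk.

The leading explanation is a loss of specialised hepatocyte functions, including biotin enrichment, though I would abandon the biotin account if unstained livers proved to hold normal amounts.

To repair the ratio, we need a label with f near one in each group. EGFP still outlines transgenic livers on day seven, and it gives about the same area as streptavidin on day five. That makes it the default, but finding liver tissue beyond the green border on day seven would persuade me that it was exaggerating the deficit.

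The procedure follows from this.

1. Stain both genotypes together at each age, and include a nuclear counterstain.
2. Acquire red, green and nuclear channels.
3. Count livers without red signal. Do not enter them as zeros or let the software discard them.
4. Segment transgenics on EGFP at every age, and siblings on streptavidin.
5. Outline the lobe anatomically from the nuclei, at least on days five and seven.
6. Estimate f for each label and group as labelled area divided by anatomical area.

If f stays close to one for the chosen labels, fit the growth curves to those areas and identify the label on each curve. If neither label achieves that, fit both curves to anatomical areas.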